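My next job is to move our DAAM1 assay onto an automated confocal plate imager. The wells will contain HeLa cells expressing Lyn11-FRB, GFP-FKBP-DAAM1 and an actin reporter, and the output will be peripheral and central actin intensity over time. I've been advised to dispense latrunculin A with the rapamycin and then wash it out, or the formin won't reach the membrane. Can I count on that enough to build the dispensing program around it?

Yes, I can. With these cells and constructs, the combination gives clear membrane enrichment, typically in 15–20 minutes, whereas rapamycin alone barely shifts DAAM1 in an hour. The intact actin network is what limits its movement, and that will be just as true in a multiwell plate. Some GFP may stay in the cytoplasm, so my analysis should score enrichment at the edge without demanding an empty interior.

I'll dispense to final concentrations of 500 nM latrunculin A and 1 µM rapamycin. A workable cue for washing is that actin has collapsed into small foci and DAAM1 outlines the cell. Those foci last only about five minutes in rapamycin, so a slow scan of the whole plate could miss them. I'll stagger small groups of wells and revisit them every minute.

Control wells will get the same pulse and wash with no rapamycin, to show ordinary recovery. For the recruitment wells, I'll program an exchange into latrunculin-free medium containing 1 µM rapamycin, with imaging resuming immediately.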